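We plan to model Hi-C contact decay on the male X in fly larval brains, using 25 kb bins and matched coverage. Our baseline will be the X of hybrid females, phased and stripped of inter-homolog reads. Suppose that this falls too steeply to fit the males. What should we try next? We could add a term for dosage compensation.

Your baseline removes a partner from the data, although it was present in the nucleus. Objects held together constrain each other's shape, and deleting one's signal afterwards doesn't release the other.

Your female reads still describe an X folded against its homolog. In simulations, a chromosome freed from pairing makes relatively more mid- and long-range contacts, probably because it is more flexible. Its decay becomes shallower with no change of chromatin state, so your new term could credit compensation with an effect of being alone.

Try a pairing control first, since matching coverage doesn't provide one. Simulate two chains of 10 kb beads, tethered at about 100% of active, 75% of Polycomb and 50% of other beads. Then start them apart without tethers, change nothing else, and let them refold. Fit both slopes over 50–375 kb, and see how much of the mismatch this covers before adding activity.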